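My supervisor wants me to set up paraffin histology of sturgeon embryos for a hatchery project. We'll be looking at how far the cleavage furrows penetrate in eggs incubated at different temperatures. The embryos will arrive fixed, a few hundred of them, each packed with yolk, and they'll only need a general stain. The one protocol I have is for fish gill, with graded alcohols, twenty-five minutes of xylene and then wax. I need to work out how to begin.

Cracks could pass for furrows, so I need whole sections. The gill protocol keeps xylene short, as the usual brittleness warning advises, but I shouldn't assume that suits an embryo. Short clearing can be the poorer choice: people who cut early Xenopus embryos find that they do better after a night in it. That hasn't been shown to carry over to other yolky species, so for sturgeon I will let a small test decide.

I'll take twelve embryos of one stage through a day in 70% ethanol, an hour in absolute ethanol and an hour in isopropanol. Six will then get twenty-five minutes in xylene, and six will get 12–16 hours. All will have an hour in wax at 65°C and be cut at 10 μm. Someone else can number the blocks before I count intact sections per embryo.

If both sets crumble, I'll turn to dehydration and infiltration. A tie lets me choose by convenience, and a worse result overnight means shortening it. If overnight wins and stains well, the hatchery series gets overnight xylene.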